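Weak promoter signal from formaldehyde-fixed nuclei is easily blamed on ruined material. Yet part of the weakness comes from tagging their accessible DNA at 37°C, which suits unfixed nuclei. At 55°C, fixed samples improve and unfixed ones worsen, possibly because crosslinks protect against heat.

Soil bacteria can be misjudged too. A strain that releases almost no iron-binding compounds when fed succinate may release plenty on glucose. In each case, the gap between samples depends on a setting chosen for them all.

Worked case.

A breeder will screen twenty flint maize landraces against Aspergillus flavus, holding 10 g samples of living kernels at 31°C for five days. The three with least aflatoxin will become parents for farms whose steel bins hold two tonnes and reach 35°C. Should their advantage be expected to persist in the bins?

Here the landraces are the unlike samples, and the incubator fixes their condition as the tagging temperature and food source did. Their differences could change in a hotter bin, though the analogies cannot say how.

That must be learned from maize itself. On limited evidence, resistance seen at 31°C can disappear entirely at 35°C, probably because the kernel falters while the fungus carries on. Any of the three might prove no better than susceptible grain.

Before crossing, the breeder should run the finalists at both temperatures beside resistant and susceptible checks, with at least three flasks each in two runs. Each landrace is then judged by its higher toxin mean. If all fail hot, more germplasm is needed.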